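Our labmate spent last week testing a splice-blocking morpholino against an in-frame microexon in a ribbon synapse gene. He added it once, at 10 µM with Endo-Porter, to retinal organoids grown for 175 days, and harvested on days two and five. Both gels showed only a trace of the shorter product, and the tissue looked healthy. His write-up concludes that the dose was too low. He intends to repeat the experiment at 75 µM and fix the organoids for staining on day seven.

Traces like these arise when mature organoids are sampled near the start of a slow response. Skipping in monolayers tends to peak within a week, but in this tissue it can still be climbing at a month. The oligo may take time to penetrate and leave endosomes, then persist in cells that no longer divide, although that explanation is untested. His gels therefore cannot show that the dose was too low.

The main correction is to stay near 10 µM and allow four weeks, with repeat dosing. As a rough guide, he might reach one third skipped from a single addition and more than half from weekly additions. Toxicity begins to increase around 25 µM, so staining after 75 µM could simply reveal injury. We recommend this order of work.

1. Rank acceptor and donor oligos in a brief concentration series, if that has not been done. High concentrations are acceptable for ranking alone.

2. Set the working concentration by lactate dehydrogenase release, however faint the early band is.

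3. Run a single-dose group beside a group dosed on days 0, 7, 14 and 21. Give each a control oligo group of the same age, since inclusion shifts with development. Log every feed, because it removes oligo from the medium.

4. Collect RNA weekly through day 28, and express skipping as 100 × skipped / (skipped + full-length).

5. Check the exon-containing transcript by quantitative PCR, and measure total transcript and protein.

6. Move staining to day 28 or later. Include a knockdown of all isoforms to distinguish loss of the exon from loss of protein.

7. If skipping is still insufficient, add weeks or doses first.

Support for this timing is narrow and stops at four weeks. His own curve will show whether this exon follows it, and he will need later harvests to find the peak if day 28 is highest.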